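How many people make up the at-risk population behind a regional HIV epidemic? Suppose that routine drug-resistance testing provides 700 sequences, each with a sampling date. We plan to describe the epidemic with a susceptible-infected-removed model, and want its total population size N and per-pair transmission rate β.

With S susceptible and I infected people, transmissions occur at rate βSI, creating the branches that sequences record. Initially S ≈ N, so early branching reflects βN. As susceptibles dwindle, N itself shapes the tree.

Hence simulate trees under proposed values, score their resemblance to yours with a tree-shape kernel, and favor close matches. On idealized simulations, this approximate Bayesian computation outperforms default BEAST2 v2.1.3 birth-death SIR, whose converged chains put N about fivefold high and β typically tenfold low.

Laboratories' outcomes differ, so test your setup against simulated truth. Report kernel-based N and β with intervals, alongside BEAST2's removal and sampling rates.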